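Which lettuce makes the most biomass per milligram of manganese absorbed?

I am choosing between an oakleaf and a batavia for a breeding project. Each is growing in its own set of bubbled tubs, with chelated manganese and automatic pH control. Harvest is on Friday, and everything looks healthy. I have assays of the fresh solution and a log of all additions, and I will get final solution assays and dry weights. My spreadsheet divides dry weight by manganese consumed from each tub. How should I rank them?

That spreadsheet could pick the wrong parent. Its denominator counts all manganese leaving the water as absorbed, yet the share that cannot be found in the plants runs from zero to more than half. If half is missing from one cultivar's tubs, that cultivar will appear half as efficient as it is. Chelation, controlled pH and healthy growth do not exclude this, and you cannot assume that the error cancels between tubs.

Build the denominator from Friday's harvest instead.

1. Divide the plants from each tub into young leaves, mature leaves, roots and any remaining stem. Dry and weigh each portion.
2. Have every portion analyzed for manganese and a few other nutrients. Older leaves can be several times richer in manganese, so sampling only new growth would inflate efficiency. Published concentrations vary too widely to substitute.
3. Multiply each dry mass in kg by its concentration in mg/kg, and sum the products to get uptake.
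4. Divide total dry mass by that uptake. Compare cultivars using tubs as replicates, and show yield alongside the ratio.
5. Total the inputs from the initial fill, refills and pH dosing. For each element, compute recovery as (uptake + final solution concentration × final volume) / total input.

If most elements land between 90 and 110% while manganese is low, list its shortfall as unaccounted for. Do not credit it to root storage, since you have already counted the roots. Precipitation and microbial oxidation are possible explanations, but neither is confirmed. Analyzing an acid rinse of the tub walls might help locate it. If every element is off together, revisit your volumes and drying.

If you cannot afford tissue analysis yet, store the dried samples. Meanwhile, depletion gives a maximum for uptake and therefore a minimum for efficiency. Two minimums cannot establish a ranking, and no blanket correction will change that.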